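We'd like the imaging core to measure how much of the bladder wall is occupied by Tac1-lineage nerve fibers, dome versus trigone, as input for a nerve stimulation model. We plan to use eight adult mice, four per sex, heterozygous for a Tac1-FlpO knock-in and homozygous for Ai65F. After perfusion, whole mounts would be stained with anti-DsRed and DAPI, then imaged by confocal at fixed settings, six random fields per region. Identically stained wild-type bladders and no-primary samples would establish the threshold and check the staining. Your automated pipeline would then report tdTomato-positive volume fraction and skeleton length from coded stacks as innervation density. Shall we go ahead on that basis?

The pipeline will measure everything that contains tdTomato, and the model will treat all of it as nerve. Those are equivalent only if the label in the bladder wall is confined to axons. Flp permanently switches on Ai65F in any cell that expressed enough Tac1 at any time, along with its descendants, and the reporter's promoter is not neuron-specific. Tac1 can be expressed outside neurons, including in some immune, epithelial and stromal cells. I don't know how much this line labels in bladder, but it is a real risk.

It could also be a large error. Axons occupy little of the wall, so a modest population of labeled cells could rival their volume, and elongated cells or vessel walls would skeletonize into convincing fibers. Dome and trigone differ in tissue composition, so the error need not cancel between them.

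The planned controls handle other problems. Wild-type bladders and no-primary samples reveal autofluorescence and nonspecific staining, while random fields and coded stacks limit selection bias. None can identify a cell that really contains tdTomato, and DAPI alone won't assign a thin process to its owner. Flp-independent leak from two reporter copies is also possible, but a reporter-only mouse would miss true recombination in non-neuronal cells. An independent neuronal marker would expose non-neuronal signal from either source, so that is where I would put the effort.

Before committing all eight mice, I would stain one bladder of each sex from this genotype with anti-DsRed and a far-red pan-neuronal marker such as PGP9.5. I would image through the wall in both regions, run the intended pipeline, and see how much of its volume and skeleton follows marker-positive fibers. If nearly all does in both regions, go ahead as written. If appreciable signal lies in other cells, include the neuronal stain throughout and measure only double-positive fibers. Should those cells be too densely packed around axons to separate, switch to a neuron-restricted reporter before supplying densities to the model.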